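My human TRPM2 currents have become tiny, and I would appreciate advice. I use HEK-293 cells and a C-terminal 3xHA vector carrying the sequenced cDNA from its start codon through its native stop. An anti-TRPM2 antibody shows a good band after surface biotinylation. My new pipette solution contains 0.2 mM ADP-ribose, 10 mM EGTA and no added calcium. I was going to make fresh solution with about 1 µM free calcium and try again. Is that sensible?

Most people would correct the pipette solution first, and that is the right move here. TRPM2 needs intracellular calcium as well as ADP-ribose, so heavy chelation with no added calcium can keep currents small.

The vector would be a concern if translation continued into its three HA repeats. That fusion reaches the surface but has much weaker ADP-ribose currents and almost no H2O2 response, and stopping translation right after one repeat largely repairs it. Your insert retains its native stop, however, so your channel has no tag to shorten.

Go ahead as follows.

1. Use a chelator calculator to set free calcium to 1 µM for your pH, temperature and magnesium concentration. Recheck the pH after adding calcium.
2. Add fresh ADP-ribose at 0.2 mM, and prepare a second batch at 0.6 mM.
3. Alternate these with the calcium-free solution on cells from the same transfection, and include mock-transfected cells.
4. Allow currents to develop after break-in, then compare peak current divided by capacitance.

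Keep using the plasmid you have.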